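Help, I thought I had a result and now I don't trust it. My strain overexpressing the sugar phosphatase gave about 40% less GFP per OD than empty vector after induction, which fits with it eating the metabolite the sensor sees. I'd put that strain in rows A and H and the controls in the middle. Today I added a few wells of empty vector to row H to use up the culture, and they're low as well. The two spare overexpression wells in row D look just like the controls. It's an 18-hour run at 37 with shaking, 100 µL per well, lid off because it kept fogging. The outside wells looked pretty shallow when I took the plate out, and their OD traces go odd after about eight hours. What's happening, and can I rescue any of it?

This is almost certainly an evaporation edge effect. Controls in row H went low and overexpression wells in row D looked normal, so the 40% follows position. With the lid off, the outer wells dried down, concentrating the medium and distorting both growth and OD.

You can salvage a little. Plot blank-subtracted GFP and OD separately, and compare strains within row D and within row H over the first six hours or so, provided induction had begun. That is only a hint with so few wells, and I wouldn't try correcting the endpoint. So far there's no sign of a phosphatase effect, but it hasn't had a fair test.

For the rerun:

1. Fill the perimeter with 200 µL of water and use the inner 60 wells at 150 µL.
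2. Keep the lid on, prewarm it, and set the reader's top heater 1 to 2°C warmer if possible. Otherwise, use a clear gas-permeable seal and read fluorescence from below.
3. Interleave the strains, using three independent colonies each, plus uninduced wells and medium blanks.
4. Compare GFP per OD at matched OD, and weigh the plate before and after to check evaporation.

If fogging persists, grow in tubes and read samples. If the strains then match, confirm the phosphatase is expressed and active before dropping the idea.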